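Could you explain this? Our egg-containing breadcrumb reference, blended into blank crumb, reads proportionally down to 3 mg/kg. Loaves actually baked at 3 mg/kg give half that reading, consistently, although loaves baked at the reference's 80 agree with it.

My best bet is that baking makes a small amount of egg protein undetectable, and that this loss takes a larger share at low levels. Your blend was baked at 80 mg/kg and diluted afterwards, so every dilution inherits the recovery at 80. Its proportionality shows that the assay works in crumb at 3 mg/kg, but says nothing about egg baked at that level. A shortfall of 1.5 mg/kg is half of your low loaf, yet under 2% at 80.

There are three explanations worth separating:

- Egg protein may become bound to the crumb, particularly through disulfide exchange with gluten, with proportionally more lost at trace levels. A detergent and reducing extraction, with an ELISA designed for it, should help if so.
- The low loaves may contain less egg than intended, because small additions are easily lost on vessels or made from a faulty stock. Dose through a fresh dispersion in the dough water, and check the calculation for baking weight loss.
- The low loaves may have received more heat, if they were baked separately or sampled with more crust. Match the bake and sampling position, and compare on dry weight.

To tell these apart, make doughs at 0, 3, 10, 30 and 80 mg/kg from one egg stock, preferably in duplicate, and bake them together. Test each raw and baked, with your blend at 3 on the same plate. If the raw dough is already disproportionately low, look at dosing. If the doughs are proportional but the baked to raw ratio falls with level, the baking loss depends on concentration. If the gap disappears, suspect the earlier preparation or bake.

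Should stronger extraction fail to close the gap, establish recovery and your quantification limit using loaves baked near your decision level. Keep the blend as a run control, but avoid deriving a recovery correction from it, since that would leave real loaves at 3 mg/kg underreported about twofold.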